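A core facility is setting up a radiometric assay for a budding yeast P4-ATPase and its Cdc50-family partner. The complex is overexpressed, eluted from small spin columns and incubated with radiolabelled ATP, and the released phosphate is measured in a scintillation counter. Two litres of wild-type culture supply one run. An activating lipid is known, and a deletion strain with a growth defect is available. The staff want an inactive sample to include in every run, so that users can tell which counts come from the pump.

**1. Which inactive protein should the facility stock, and why?**

The first choice is a mutant with glutamine in place of the glutamate in the actuator domain's dephosphorylation motif. Removing the phosphorylated aspartate seems more direct, but it can leave cells with very little of either subunit. Drs2p–Cdc50p illustrates the difference: D560N is poorly expressed, while E342Q retains Cdc50p and is recovered as abundantly as wild type.

Sensitive counting does not solve a shortage. A sample with little complex also holds little of whatever travels with it, so low counts cannot show which protein was hydrolysing ATP. The glutamate mutant should still be phosphorylated, however, so users who need no phosphoenzyme will require the aspartate version.

**2. How should the staff set the culture size?**

They should measure it, because the warning comes from qualitative evidence on one complex and other pumps may tolerate the change. First, they grow small cultures of wild type and both mutants together and probe equal amounts of membrane protein for each subunit. Scarcity at this stage cannot be repaired by a better column.

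Next, they purify on a small scale and run eluates from equal culture volumes alongside a wild-type dilution series. Equalising the ATPase in each lane would erase the difference they need to see. They then calculate:

r = mutant complex per litre ÷ wild-type complex per litre.

One run requires 2/r litres. If that exceeds their capacity, they should change mutants.

**3. How should they validate the chosen sample?**

They should count released phosphate with and without the activating lipid, keeping other lipids constant, and assign the difference to the complex. The remaining activity may come from a contaminant even when the gel looks pure. They should compare this background per volume of equivalently prepared eluate, because concentrating a weak sample to match wild type could multiply it by about 1/r.

A suitable stock has wild-type quantities of both subunits, similar background counts and no lipid stimulation. Finally, the construct should fail to rescue the deletion strain, which confirms inactivity independently.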